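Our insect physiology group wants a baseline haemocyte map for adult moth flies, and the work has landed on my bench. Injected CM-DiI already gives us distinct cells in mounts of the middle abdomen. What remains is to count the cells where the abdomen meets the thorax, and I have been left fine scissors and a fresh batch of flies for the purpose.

Those scissors would go through flight muscle. In mosquitoes, such damage lets the fibres soak up CM-DiI and drown out adjacent haemocytes, so I could draw a false gap on our map.

I will try viewing labelled, chilled flies whole, with backs uppermost, wings parted and thoraxes unsquashed, and tally cells through the cuticle if the hairs allow it. I cannot be sure moth flies share the problem. Opening the same specimens afterwards and repeating the tally will tell me whether muscle lights up and cells disappear from view.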